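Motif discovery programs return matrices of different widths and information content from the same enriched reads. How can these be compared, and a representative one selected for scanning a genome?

Compare the matrices by alignment to see which describe the same specificity, then choose the one that best predicts binding in data it was not trained on. Information content is a poor guide, because it largely reflects the algorithm and selection stringency, and the sharpest matrix often misses real, weaker sites.

Convert everything to one format, such as MEME, and trim flanking columns below about 0.2 to 0.3 bits, keeping internal spacers. Align them in both orientations with Tomtom, or cluster them with RSAT matrix-clustering. MACRO-APE is useful for different widths, since it compares the sets of sequences that two matrices recognise. Inspect each cluster for adapter matches, simple repeats, half-sites and alternative dimer spacings.

For benchmarking, use an independent replicate, or remove duplicates and rerun discovery on 70% of the reads, holding back the rest. Take negatives from the input library for SELEX, or from genomic regions matched for length and GC content for ChIP-seq or DAP-seq. Score every sequence on both strands with the same background and pseudocount, using the best hit or summed occupancy, and compare areas under the ROC and precision-recall curves. If only a small fraction of reads contain sites, enrichment among the top 1% of scores is more revealing.

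Give most weight to performance in a different assay, ideally ChIP-seq peaks, where a good motif should also concentrate near summits in CentriMo. Among near ties, take the shorter matrix. Keep two if they represent distinct binding modes, and use a cluster average mainly when you want to annotate a whole family.

Scan with FIMO or MOODS, setting thresholds by p-value because raw scores are not comparable between matrices. A cutoff of 0.0001 is a usual start, but it gives roughly 600,000 chance hits across both strands of the human genome, so tighten it or restrict the search to accessible chromatin. Keep the scores so that you can change the cutoff without rescanning.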